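When does a sensible reduction cost more than intended? Researchers tracing lipid synthesis in fibroblasts may cut glucose so that it won't dilute their labelled galactose. Labelling reportedly falls instead, probably because glucose sustains the synthesis itself. A cut made for one purpose can undermine the process being measured.

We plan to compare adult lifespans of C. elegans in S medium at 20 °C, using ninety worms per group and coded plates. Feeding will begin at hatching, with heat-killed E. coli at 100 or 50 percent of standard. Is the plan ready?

This design also trims a supply without checking what else depends on it, so an unmet need could halt the work.

- Lowering glucose matches halving the food.
- Lipid synthesis matches larval growth.
- Lost signal matches missing adults, leaving a biased cohort to represent restriction.

Unlike glucose, the limiting ingredient here is unidentified, though heating probably destroys it. Limited evidence shows that halving heat-killed food can trigger dauer, a larval arrest, while live food can be diluted about thirtyfold.

Change the plan so that all larvae get a proven ration, and are washed and split as young adults. Keep the earlier start only if daily counts over a trial week show nearly all larvae maturing on half rations of the same batch.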